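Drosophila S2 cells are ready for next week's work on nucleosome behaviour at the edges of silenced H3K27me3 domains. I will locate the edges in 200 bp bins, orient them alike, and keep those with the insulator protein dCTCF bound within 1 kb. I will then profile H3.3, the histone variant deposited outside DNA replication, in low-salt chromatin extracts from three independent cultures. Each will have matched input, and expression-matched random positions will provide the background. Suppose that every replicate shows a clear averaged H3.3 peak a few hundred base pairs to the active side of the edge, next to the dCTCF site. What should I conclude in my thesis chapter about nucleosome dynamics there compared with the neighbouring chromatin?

A reproducible peak would be hard to blame on noise. If we retain even a hundred edges, averaging cuts independent site-to-site scatter tenfold, and three cultures guard against one odd preparation. Positional blur is also tolerable, since a 200 bp bin spans about one nucleosome, enough to place a peak two or three nucleosomes away on the correct side. Nearby promoters could contribute, though expression matching reduces that concern.

The harder step is getting from the amount of H3.3 to how quickly nucleosomes are replaced. S2 cells double about daily, so replication dilutes H3.3 at roughly 0.03 per hour. If every replacement inserts H3.3, its steady share is approximately the replacement rate divided by the sum of the replacement and dilution rates. Hourly replacement gives 97%, while replacement every five hours gives 87%. A fivefold difference in dynamics therefore barely registers. Silenced chromatin replaced every few days would sit near 30%, so the measure can separate very slow from fairly fast, but it ranks sites on the active side poorly.

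Extraction can easily outweigh that ten-point difference. Low salt releases only a small, accessible fraction of nuclease-digested chromatin. If 15% is released beside dCTCF and 5% nearby, we could see threefold enrichment with identical replacement rates. Input from the same extract would cancel much of this, whereas total chromatin input would not. Even after correction, a peak could reflect preferential H3.3 deposition or longer retention. All three replicates would share these ambiguities, so the site could be replacing nucleosomes more slowly than its active neighbours.

We should write that H3.3 is enriched in low-salt chromatin beside dCTCF-bound edges, consistent with replication-independent deposition, and that turnover relative to neighbouring chromatin remains undetermined. I am confident the peak alone cannot establish even the direction of that difference. If the chapter needs a claim about rates, we should add a timed metabolic labelling of new histones, such as CATCH-IT, normalised to nucleosome occupancy at the same edges.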